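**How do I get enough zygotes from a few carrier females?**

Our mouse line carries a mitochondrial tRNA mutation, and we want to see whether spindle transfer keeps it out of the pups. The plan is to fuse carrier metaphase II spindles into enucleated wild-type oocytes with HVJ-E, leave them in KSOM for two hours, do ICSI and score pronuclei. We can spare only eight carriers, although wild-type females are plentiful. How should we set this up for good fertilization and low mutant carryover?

**Best answer**

The biggest change is to put sperm into the wild-type oocyte first and swap spindles right afterward. With transfer and a rest before ICSI, some oocytes enter anaphase unfertilized. You also give up something like 20 percentage points of normal fertilization, whereas injecting first keeps you near plain ICSI.

1. Harvest oocytes 16–18 hours after hCG and give them 30–60 minutes in culture.
2. Inject each intact wild-type recipient.
3. Move it at once to 2.5 µM cytochalasin B for 5–10 minutes.
4. Make a laser opening in the zona and draw out the spindle with a pipette of 15 µm inner diameter.
5. Take the carrier's spindle likewise, but with a 12 µm pipette. Trim away cytoplasm in 10% polyvinylpyrrolidone, serum substitute and 2.5 µM cytochalasin B, mixed 5:3:2, leaving the membrane whole. This reduces carryover about fivefold.
6. Without pausing, expose half the karyoplast to HVJ-E for 40–60 seconds, tuck it under the recipient's zona and press it against the membrane for 3–5 minutes.
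7. When it has fused, wash well in mHTF and return the oocyte to KSOM.

Count a zygote as normal if it has two pronuclei and a second polar body. Divide by the oocytes that survived both injection and reconstruction, or just injection for controls, and log survival separately.

Experience with the order is mixed from lab to lab, so try it on wild-type oocytes before spending carriers. Over a few sessions, split same-age oocytes among injection first, transfer first and ICSI alone. If both orders equal ICSI alone, your original schedule is fine. If both trail it, look at oocyte age, handling and cytochalasin washout. If injection first keeps coming out ahead, or you can't fit in the comparison, use the steps above for all eight carriers.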